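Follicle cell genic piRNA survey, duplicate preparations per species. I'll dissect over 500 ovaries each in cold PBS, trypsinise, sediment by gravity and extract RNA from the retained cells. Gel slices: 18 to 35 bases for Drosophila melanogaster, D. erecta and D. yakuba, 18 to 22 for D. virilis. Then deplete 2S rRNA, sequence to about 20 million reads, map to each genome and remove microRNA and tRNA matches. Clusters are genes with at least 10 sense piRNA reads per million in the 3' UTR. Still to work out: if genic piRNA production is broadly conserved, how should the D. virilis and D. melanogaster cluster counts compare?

Let's trace a piRNA from the ovary to the sequencer. Cold PBS should preserve it, and trypsin acts outside intact cells, leaving it protected within Piwi. Digestion and gravity settling could recover somewhat different proportions of follicle and germline cells in each species. That might move borderline genes across our threshold, but it would take a gross enrichment failure to erase most clusters. RNA extraction should treat all four species alike.

Then we reach the gel, which decides which classes of RNA survive. Follicle cell piRNAs are mostly about 23 to 29 bases long, peaking near 26. The 18 to 35 base slices contain them, but the 18 to 22 base slice for D. virilis keeps mainly microRNAs, siRNAs and fragments. Its piRNAs would have to be several bases shorter than those of other flies to escape this, which is implausible given the conserved Piwi machinery. An imprecise cut would recover only a small tail.

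Nothing downstream restores them. The 30 base 2S rRNA is already excluded from that slice, so depletion adds little, and 20 million reads simply sample the wrong fraction deeply. If we normalise after removing microRNAs and tRNAs, the small remaining denominator could even promote siRNAs and mRNA fragments into false clusters. Both duplicates could agree well, because they share the same cut.

So even with broadly conserved production, we should expect far fewer real clusters in D. virilis than in D. melanogaster, possibly almost none, and that deficit would tell us nothing about evolution. We should cut 18 to 35 bases for all four species, confirm that the 2S depletion oligo matches each, and count and normalise over the same 23 to 29 base range, checking for a 5' uridine bias. Any existing D. virilis libraries need remaking from unfractionated RNA. Only then would conservation predict broadly similar counts.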